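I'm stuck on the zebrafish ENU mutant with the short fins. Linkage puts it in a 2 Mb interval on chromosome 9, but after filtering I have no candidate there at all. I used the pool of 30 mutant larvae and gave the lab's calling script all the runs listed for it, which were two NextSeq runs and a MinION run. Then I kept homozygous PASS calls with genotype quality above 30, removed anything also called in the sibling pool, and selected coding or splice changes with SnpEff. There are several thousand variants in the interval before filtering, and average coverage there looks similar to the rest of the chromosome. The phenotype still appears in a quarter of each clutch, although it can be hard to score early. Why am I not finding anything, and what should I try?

Your sibling filter probably removed the mutation. Two thirds of normal siblings are carriers, so about a third of their reads should carry it.

1. Remove only variants that are homozygous in the siblings.

2. Relax the genotype, quality and PASS filters, because a few misscored larvae can make the site look heterozygous. Using NextSeq read counts, keep allele fractions above 0.8 in mutants and below 0.6 in siblings.

3. If nothing appears, call the NextSeq runs alone, since shallow, noisy MinION reads can blur good short-read evidence, especially for indels. This varies with chemistry and caller, so compare both callsets in your interval.

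4. Then check in IGV for uncovered exons, deletions and insertions, using the long reads too, and consider noncoding changes and a wider interval.

Rank nonsense and splice changes first, exclude known strain polymorphisms, and genotype candidates in individual mutants scored once the phenotype is obvious.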